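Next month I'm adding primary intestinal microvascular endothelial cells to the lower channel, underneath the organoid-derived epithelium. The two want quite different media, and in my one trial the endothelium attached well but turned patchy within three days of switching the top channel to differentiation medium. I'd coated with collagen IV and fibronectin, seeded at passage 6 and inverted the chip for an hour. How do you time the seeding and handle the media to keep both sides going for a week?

Establish the epithelium first, add the endothelium late, and keep each on its own medium. Patchiness after the switch most likely reflects differentiation medium crossing over or inadequate feeding below, since your attachment was fine.

- Expand the epithelium until it forms a tight barrier, usually five to seven days, then begin differentiation about two days before adding endothelium.
- Recoat the lower channel and seed at roughly 6 to 8 million cells per mL, inverted for an hour as before. Use passage 3 to 5 if possible, since these cells often decline with passage.
- Restart flow within a few hours, with complete microvascular medium such as EGM-2 MV below and differentiation medium above. About 30 to 60 µL per hour suits a standard chip. Resume stretch after a day or two.
- Equilibrate media beforehand, because one bubble can strip a patch, and refresh reservoirs every two days.

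Before next month, grow the endothelium for four days in wells with 0, 25 and 50% differentiation medium. If the mixtures harm it, test additives individually, starting with any DAPT, and increase the lower flow. If they don't, suspect bubbles or feeding, particularly if losses are streaky or worse downstream.

Should a week remain out of reach, add the endothelium for only the final three days.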